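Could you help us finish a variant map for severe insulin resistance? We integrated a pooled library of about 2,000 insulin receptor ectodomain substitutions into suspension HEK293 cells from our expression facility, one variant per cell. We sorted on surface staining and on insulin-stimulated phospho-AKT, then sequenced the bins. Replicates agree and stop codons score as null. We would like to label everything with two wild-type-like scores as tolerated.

Treat those labels as provisional. Production cells can make a defective receptor pass both sorts, possibly through better folding, and stop codons cannot reveal that.

Re-sort the apparently tolerated variants in a liver-derived line and an unrelated non-production line, including benign, pathogenic and mild folding controls. Within each host, score (variant − null)/(wild type − null) and set cutoffs from its controls. Award "tolerated" only when a variant passes in both hosts and the folding control fails in both.

Evidence for this masking is limited, so compare the three maps to see its extent.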